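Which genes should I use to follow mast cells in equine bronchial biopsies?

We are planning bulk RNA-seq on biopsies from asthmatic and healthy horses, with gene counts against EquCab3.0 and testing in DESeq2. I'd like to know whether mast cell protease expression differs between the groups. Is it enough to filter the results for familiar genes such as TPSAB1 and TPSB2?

Establish which row encodes tryptase before filtering, and include RET among the candidates. In single-cell data from horse lavage, the gene called RET is a prominent mast cell marker with at least one EquCab3.0 gene set, and it most likely encodes a tryptase. Your biopsy counts may use the same label, in which case your filter would discard the row you want.

Search your actual GTF for TPSAB1, TPSB2 and RET. A named tryptase with counts can be used directly. Retrieve the protein for RET and align it to the human tryptases NP_003285.2 and NP_077078.5. You are looking for strong similarity, a length near 275 amino acids and the catalytic histidine, aspartate and serine. If you get a kinase near 1,100 amino acids, leave it alone and query the horse reference with the human proteins.

Correlation with MS4A2 and FCER1A is useful support, but bulk counts cannot identify the expressing cell, so give the alignment most weight. If it shows tryptase, test that row as "tryptase (annotated as RET)" and reassign it before any enrichment analysis.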